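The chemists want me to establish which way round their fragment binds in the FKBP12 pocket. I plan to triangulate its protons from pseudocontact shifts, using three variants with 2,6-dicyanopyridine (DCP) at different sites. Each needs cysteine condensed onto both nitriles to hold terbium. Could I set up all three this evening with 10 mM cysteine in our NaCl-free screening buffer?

I must switch to 0.5 M cysteine with 300 mM NaCl for 30 minutes at pH 7.5. That completes the tag on GB1 and also suits ERp29 and maltose binding protein. At 10 mM, even overnight, GB1 gains one cysteine with that much salt and none without. The salt effect might stem from cysteine's charged carboxylate or from the charges on GB1's surface. Unfinished tags would undermine the pose, so each FKBP12 variant gets terbium only after showing an intact mass 208 Da above its DCP form.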